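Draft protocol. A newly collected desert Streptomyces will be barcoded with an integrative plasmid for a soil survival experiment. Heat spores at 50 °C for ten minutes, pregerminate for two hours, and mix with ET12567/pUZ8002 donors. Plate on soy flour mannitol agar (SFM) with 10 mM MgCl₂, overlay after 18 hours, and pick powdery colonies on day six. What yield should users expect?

Comments. This applies one customary method to an unfamiliar recipient. Such methods can fail completely in a strain that would respond to slightly different conditions, and growth gives no warning. Users could therefore get nothing on SFM and wrongly exclude the isolate. The agar alone can make that difference, though why is unknown. Promise no yield, and revise as follows.

1. From the outset, mate on both casein starch agar and SFM, each with 10 mM MgCl₂.
2. On each, compare the present donor with S17-1, which methylates its DNA and can be over ten times as productive.
3. Hold plates for ten days or longer.
4. Pick late, shiny, nonsporulating colonies too, as they may carry the barcode. Restreak on selective agar lacking added magnesium or calcium, and verify integration.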